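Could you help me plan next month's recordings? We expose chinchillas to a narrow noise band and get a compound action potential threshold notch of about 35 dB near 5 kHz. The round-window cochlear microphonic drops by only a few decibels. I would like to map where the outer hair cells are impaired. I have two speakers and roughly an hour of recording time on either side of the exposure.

Your electrode also picks up healthy regions. To isolate one place, saturate its hair cells with a second tone and see how much of the probe response disappears.

Spacing matters most. A suppressor beside the probe acts where currents largely cancel, leaving a residual around 18 dB below the probe-alone microphonic. One about an octave higher acts where they reinforce each other, leaving it around 8 dB down. That cuts averaging roughly tenfold.

1. Sweep a 55 dB SPL suppressor from 3 to 10 kHz. Much louder tones may hide lost amplification.
2. From the other speaker, play a 30 dB SPL probe at the suppressor frequency divided by 2.1.
3. Compute CM(probe) − CM(probe + suppressor) from complex amplitudes at the probe frequency.
4. Estimate noise as half the difference between repeats, and require baselines 6 dB above it.
5. For probes under 2 kHz, treat steep phase slopes as possible neural contamination.
6. Plot the exposure-induced change against suppressor frequency, which identifies the place tested.

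Expect a dip of roughly 15 dB. These figures have limited support, so confirm that the dip lines up with your threshold notch.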